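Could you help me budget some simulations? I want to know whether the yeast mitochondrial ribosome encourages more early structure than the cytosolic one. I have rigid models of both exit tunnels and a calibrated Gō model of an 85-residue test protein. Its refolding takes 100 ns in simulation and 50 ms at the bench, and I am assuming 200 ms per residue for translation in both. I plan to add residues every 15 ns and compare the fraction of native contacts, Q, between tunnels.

Establish the addition interval separately in each tunnel first. A shared 15 ns setting looks fair, but one tunnel may clear more slowly. A chain fed in faster than it moves out seems to bunch up and gain contacts, which you could mistake for that ribosome encouraging folding.

1. Start from real time per residue × (simulated refolding time / experimental refolding time). Your values give 400 ns.

2. Release finished chains and measure how long they take to leave each tunnel. The formula accounts only for folding, so distrust intervals much shorter than these exit times.

3. Run the deciding test, which is 400 against 4,000 ns, with about 40 independent trajectories per setting in each tunnel. Mean Q should agree within uncertainty at every length. Slow down if it does not, and accept a cheaper interval only after it passes the same tenfold test.

4. Compare the ribosomes at an interval that passes in both.

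Support for the bunching mechanism is indirect, and the effect of geometry is uncertain. If fast runs give higher Q, see whether they also hold more residues inside the tunnel at equal length.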